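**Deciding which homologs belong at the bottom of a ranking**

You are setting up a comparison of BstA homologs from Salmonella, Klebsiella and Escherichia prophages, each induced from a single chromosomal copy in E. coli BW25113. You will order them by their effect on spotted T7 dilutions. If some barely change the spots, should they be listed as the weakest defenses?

**Problem.** Spots alone can undersell a homolog. Induced BstA in laboratory E. coli often suppresses phage multiplication in liquid more than plating would suggest.

**Action.** Assay every homolog in broth too, using three biological replicates.

1. Adjust stationary cultures to OD600 0.4 with LB, and induce or mock-induce for 15 minutes at 37°C.
2. Add T7 to 0.2 mL of each, to 100–1000 PFU/mL, and shake for 2–4 hours at the same temperature.
3. Vortex with 20 μL of chloroform, spin, and titer on a sensitive host that has no defense.
4. Find the ratio of recovered to added phage. Divide the mock-induced ratio by the induced ratio to obtain protection.

**Checks.** Make sure induction does not impair uninfected growth, because that could mimic defense. Change the inoculum or sampling time if phage in the mock-induced tube shows little increase or has already peaked.

**Resolution.** Present the order obtained with each assay, and describe a homolog as weak against T7 only when it is weak in both.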